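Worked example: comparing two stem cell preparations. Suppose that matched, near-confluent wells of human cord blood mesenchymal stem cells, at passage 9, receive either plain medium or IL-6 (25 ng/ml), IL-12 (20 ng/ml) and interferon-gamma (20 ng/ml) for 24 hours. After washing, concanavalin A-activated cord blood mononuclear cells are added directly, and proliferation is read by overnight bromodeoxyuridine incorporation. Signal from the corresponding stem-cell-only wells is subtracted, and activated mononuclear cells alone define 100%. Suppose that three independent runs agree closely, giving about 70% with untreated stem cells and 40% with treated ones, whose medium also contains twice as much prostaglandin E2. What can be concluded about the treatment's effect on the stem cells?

Let's start with who takes up the bromodeoxyuridine. The stem cells weren't growth-arrested, and interferon-gamma can slow them, so could we simply be seeing less stem cell DNA synthesis? Near-confluent cells should contribute little, and we subtract each preparation's own background. Coculture might shift that background, but to explain our gap it would have to shift the two preparations differently by 30% of the entire activated mononuclear signal. That is unlikely.

Next, could leftover cytokines act directly on the mononuclear cells? Washing leaves only traces, activated mononuclear cells make cytokines of their own, and IL-6 and IL-12 tend to support T cell proliferation. Carryover is a poor explanation for so large a fall.

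So we can conclude that the pretreatment makes these stem cells more suppressive of mitogen-driven proliferation in vitro, raising inhibition from about 30% to about 60%, and that this comes with twice as much prostaglandin E2 in the medium. Prostaglandin E2 is a plausible mediator, though we would need to block its synthesis or receptors to establish its share, since interferon-gamma also induces the suppressive enzyme indoleamine 2,3-dioxygenase. The conclusion applies to the three cytokines as a mixture.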